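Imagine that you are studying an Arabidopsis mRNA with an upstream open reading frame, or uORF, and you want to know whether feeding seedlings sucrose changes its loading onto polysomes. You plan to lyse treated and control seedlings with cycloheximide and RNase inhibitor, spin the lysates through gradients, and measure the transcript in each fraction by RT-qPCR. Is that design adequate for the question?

Some of you will hear "Arabidopsis" and "uORF" and start worrying about footprint sizes. Let us recall where that worry belongs. In Ribo-seq, we digest the mRNA and purify the protected pieces. Arabidopsis ribosomes leave some pieces of about 21–25 nt, which can be enriched near start codons, and a 27–36 nt gel slice misses them. That probably reduces uORF-to-main-ORF ratios, though it may not reduce them much. The short pieces are ordinarily a minority, and different labs find different proportions. So in that experiment you would take about 20–38 nt and compare the full ratio with the 27–36 nt one.

Now look at our design. Nothing is digested, and nothing is cut from a gel. The whole mRNA sediments with its ribosomes, whatever size of footprint each would have left. We can follow the normal procedure.

First, prepare at least three biological replicates per treatment, keep the lysates cold, and load comparable amounts onto matching gradients.

Second, centrifuge and collect fractions while recording absorbance at 254 nm, so that you can locate the subunits, monosomes and polysomes.

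Third, add an equal amount of spike-in RNA to every fraction before extraction. This lets you correct for uneven recovery.

Fourth, reverse transcribe the same proportion of each fraction and run qPCR for your transcript, the spike-in and a control mRNA.

Fifth, divide the corrected amount in each fraction by the sum over the gradient. Add up the polysome fractions, and compare both that share and the shape of the distribution between treatments.

A shift toward lighter fractions indicates fewer ribosomes per transcript. It does not tell you which ORF they occupy, but you asked about loading, and loading is what this measures. Run the gradients as planned.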